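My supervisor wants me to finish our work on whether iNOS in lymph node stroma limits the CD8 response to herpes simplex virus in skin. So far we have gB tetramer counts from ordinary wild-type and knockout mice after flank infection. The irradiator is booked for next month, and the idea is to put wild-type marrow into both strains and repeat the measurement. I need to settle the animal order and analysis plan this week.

Two infected groups won't be enough. Inflamed nodes trap passing lymphocytes, including the precursors I want to follow, and irradiated iNOS-deficient hosts can lose this ability even when intact knockouts keep it. I could end up calling a suppressive gene supportive.

1. I'll make both planned chimeras and keep unirradiated mice of both genotypes. If possible, both hosts will also receive knockout marrow, with knockout-into-knockout animals testing whether the original phenotype survives transplantation.
2. Every group gets infected and uninfected animals. This is the part of the order I must protect from cuts.
3. I'll pilot the timing, starting around day 4, to collect nodes before effectors leave. Blood and spleen will be sampled later.
4. From the same set of nodes in every mouse, I'll record total cells, bystander lymphocytes, and gB-specific number and frequency.
5. Before examining the specific response, I'll calculate each group's swelling as infected geometric mean cellularity divided by uninfected geometric mean cellularity, and repeat for bystanders. A value near one while controls swell means trapping failed. I'll fit log counts against group, infection and their interaction, and report the interaction with confidence intervals.
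6. Only with comparable trapping will I read specific counts as expansion. An increase in knockout hosts matching that in intact knockouts would support suppression by radioresistant cells, which include some leukocytes.

If trapping fails, the stromal question stays open. Even equal counts could conceal opposing effects, and frequencies cannot restore comparable priming. I would consider stromal conditional deletion without irradiation, or coculture with fixed numbers of T cells and dendritic cells, although coculture may exaggerate suppression.

Evidence for the defect is sparse, and impaired vasodilation is only a proposed cause. Conditional deletion and the knockout-into-knockout control are unproven here. Chimeras can also differ from intact mice despite normal swelling, so I'll keep that comparison regardless.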